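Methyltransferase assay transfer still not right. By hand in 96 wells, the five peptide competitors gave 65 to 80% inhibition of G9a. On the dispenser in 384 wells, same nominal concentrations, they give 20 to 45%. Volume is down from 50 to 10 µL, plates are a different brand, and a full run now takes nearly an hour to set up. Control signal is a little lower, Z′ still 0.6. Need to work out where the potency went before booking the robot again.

My best bet is that the peptides are sticking to the new plates or dispenser tubing, given the extra surface per volume and longer wait. Z′ only reflects the controls, so it wouldn't reveal this.

I can test most of it without the robot, by pipetting one peptide's dilution series at 10 µL into the new plates and low-binding ones, starting immediately or after an hour, with the 96-well assay as reference.

1. If low-binding plates restore potency, it's adsorption. I'll switch plates and include 0.01% Tween-20, plus 0.1 mg/mL BSA if needed, in every dilution.
2. If only the wait matters, I'll hold each reagent separately to find what deteriorates, keep G9a and SAM cold, and seal against evaporation. SAM goes in last, so G9a can't get a head start or methylate any competitor that retains the target lysine. If that fails, I'll compare preincubating G9a and competitor with adding competitor, substrate and SAM together. Waiting with a substrate mimic can leave an enzyme more active and mask inhibition, though that's a long shot for G9a.
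3. If every manual condition works, it's delivery or mixing. I'll check volumes with dye, prime generously, then shake and spin. Assaying dispensed peptide by hand will expose tubing losses that dye would miss.

If all the 384-well conditions stay weak, I'll check linearity with time and enzyme, since a plateaued signal hides inhibition. I'll rebook once IC50s agree within about twofold, and put a hand-pipetted reference curve on the first robot plate.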